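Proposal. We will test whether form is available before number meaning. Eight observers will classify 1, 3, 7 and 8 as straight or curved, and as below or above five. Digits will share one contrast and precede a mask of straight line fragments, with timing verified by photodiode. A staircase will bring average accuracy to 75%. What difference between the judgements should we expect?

Review. Display timing is the usual objection to such work, but the photodiode answers it.

My concern is that one classification may coincide with a nuisance property of the items. When a score depends partly on such a property, the favoured condition seems to have more of whatever was being measured. In super-resolution microscopy, a scarce protein's noisy image probably weakens its correlation with a marker, so a rise in abundance can look like a change in location.

Your nuisance is visibility. Straight fragments may conceal 1 and 7 best. Both require "straight", so an apparently empty trial suggests the answer, while they fall on opposite sides of five. If observers exploit this, expect form to win even without faster processing. For illustration, seeing straight digits 20% of the time and curved ones 60%, and always guessing "straight", yields 80% for form against 70% for number.

Common digits and a common mask therefore don't ensure a fair comparison. Please replace the pooled staircase with a present/absent pilot, half blanks, interleaving all digits across mask delays from chance to ceiling. Compare each observer's d′ for each digit at intermediate delays. Adjust contrast or stroke width until detection is similar, retest, and carry each digit's settings unchanged into both tasks.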